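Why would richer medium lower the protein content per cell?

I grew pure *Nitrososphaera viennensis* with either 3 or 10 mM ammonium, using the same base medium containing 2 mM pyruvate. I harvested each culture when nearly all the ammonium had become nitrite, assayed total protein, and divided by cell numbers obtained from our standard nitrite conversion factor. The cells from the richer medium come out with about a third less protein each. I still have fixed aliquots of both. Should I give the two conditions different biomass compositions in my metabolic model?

Check the denominator before changing the model, because you may be dividing by cells that never formed.

This species spends pyruvate neutralizing peroxide, so its requirement increases with the ammonia oxidized, even though its carbon comes from CO2. Aim for a pyruvate to ammonium ratio of at least 1:2. Your lean medium meets that, but the rich one provides just 1:5. Such a culture can stop multiplying and go on making nitrite. The conversion can then run high by half or more, enough to explain your entire difference.

Count both fixed aliquots and recalculate protein per cell as protein per mL of culture divided by counted cells per mL, correcting for any harvest losses. Redo every other quantity that used the same cell estimates.

For model parameters, repeat the 10 mM condition with 5 mM pyruvate, verify that it stays free of bacteria, and follow counts through to harvest. That last check matters because the minimum dose is not well established. Use separate compositions only if the difference survives in adequately supplied, directly counted cultures.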